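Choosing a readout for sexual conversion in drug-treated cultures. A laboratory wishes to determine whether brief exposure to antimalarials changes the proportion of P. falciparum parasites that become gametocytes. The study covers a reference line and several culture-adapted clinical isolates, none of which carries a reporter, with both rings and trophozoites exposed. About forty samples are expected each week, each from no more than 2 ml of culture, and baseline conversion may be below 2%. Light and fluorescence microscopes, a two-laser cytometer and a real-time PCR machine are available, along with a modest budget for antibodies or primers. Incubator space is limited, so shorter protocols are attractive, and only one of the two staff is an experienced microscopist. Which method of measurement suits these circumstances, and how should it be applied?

Pfs16 immunofluorescence with a DNA stain and automated counting suits this study best. It needs no reporter, uses microlitres of culture, finishes days before Giemsa scoring and demands little morphological expertise.

Synchronise to a five-hour window and pulse rings or trophozoites for about three hours at 1% parasitaemia and 2% haematocrit. Include vehicle and a low-choline positive control for each line. Wash, allow reinvasion and smear 36 to 40 hours later, before schizonts rupture, checking each culture for delay. Fix in acetone, stain in batches and include a no-primary control. Do not save time by staining before reinvasion: dihydroartemisinin-treated rings may express Pfs16 without developing sexually, so a rise within that cycle needs confirming by day 4 gametocyte morphology.

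Report Pfs16-positive parasites as a proportion of all intact parasites, using CellProfiler or Fiji with blinded spot checks by the microscopist. Aim for 100 positives, meaning 5,000 parasites at 2% conversion or 10,000 at 1%, and three independent experiments. Record parasitaemia and positives per red cell too, since selective killing can mimic induction.

If imaging becomes limiting, transfer the stain to the cytometer after validating it against slides, as background matters at these frequencies. RT-qPCR for ap2-g or gexp02 gives earlier supporting evidence but no proportion. Confirm key findings, or poorly staining isolates, by Giemsa after five days in 50 mM N-acetylglucosamine, dividing gametocytaemia by starting ring parasitaemia.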